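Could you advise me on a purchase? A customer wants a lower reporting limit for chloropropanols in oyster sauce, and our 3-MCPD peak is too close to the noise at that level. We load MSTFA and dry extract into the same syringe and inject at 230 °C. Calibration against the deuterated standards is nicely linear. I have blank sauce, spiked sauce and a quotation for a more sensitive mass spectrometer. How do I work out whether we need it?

A limit estimated from your present runs could blame the detector for signal lost in the inlet. MSTFA boils around 130 °C and is probably swept out at 230 °C before it finishes reacting. Your calibration looks fine because the deuterated standards suffer equally.

First, make a fully reacted reference by heating standard with an equal volume of MSTFA for 60 minutes at 70 °C in an unpierced vial. Divide your usual raw areas by its areas, correcting for the amounts injected.

Next, repeat that measurement at 100 °C and at temperatures above and below, about four times each. Cooling has not helped in every laboratory, so let these runs decide. Expect the best response near 100 °C, though still less than half the reference.

If your inlet is programmable, try 60 °C rising at 2 °C/s to 250 °C, with 120 seconds splitless. That might bring 3-MCPD to roughly half and 1,3-DCP considerably higher.

Finally, recalibrate under the winning conditions and run blanks and sauce spiked at the requested limit. If those fail, try vial derivatization at 70 °C for at least 45 minutes before buying anything.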